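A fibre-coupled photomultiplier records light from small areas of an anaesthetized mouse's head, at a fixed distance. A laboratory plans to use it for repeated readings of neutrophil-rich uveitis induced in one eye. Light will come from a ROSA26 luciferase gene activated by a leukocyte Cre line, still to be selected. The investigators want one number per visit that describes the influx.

Choosing the most specific driver and reporting brightening from baseline could miss real inflammation or count background as disease. To see why, let g be a session's overall brightness, S the infiltrate's light, B the surrounding tissue's light, and F the light from head fur. After removing dark counts, approximately:

Inflamed reading I = g(S + B).

Fellow reading C = gB.

Fur reading H = gF.

Dividing I by its baseline retains any change in g. However, I − C = gS, so D = (I − C)/H = S/F cancels it, assuming symmetrical background and shared scaling.

Subtraction leaves noise behind. Readings fluctuate by up to about a fifth, so when B greatly exceeds S, the difference disappears into scatter. The driver must therefore give high S relative to B, which specificity does not guarantee.

Accordingly, choose LysM-Cre. S100A8-Cre can leave living eyes indistinguishable despite abundant neutrophils, possibly because skin raises B. That ranking is provisional, so pilot D, averaging three or four readings, against baseline, shams and cytometry. D measures relative myeloid signal and gives no cell count.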